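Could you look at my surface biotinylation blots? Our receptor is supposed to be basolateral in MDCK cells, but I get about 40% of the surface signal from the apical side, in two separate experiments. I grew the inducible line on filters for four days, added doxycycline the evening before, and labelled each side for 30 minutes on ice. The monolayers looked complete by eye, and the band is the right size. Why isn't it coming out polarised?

I'd first suspect leaky monolayers letting apical biotin reach the basolateral surface. Four days can be marginal, and looking confluent doesn't guarantee tight junctions. Next most likely is overnight induction saturating basolateral sorting.

To separate these, reprobe your existing blots for E-cadherin or Na/K-ATPase, which should be roughly 90% or more basolateral. If the marker also appears apically, the problem is the monolayer or labelling. Probe for GAPDH too, since its presence in the pulldown suggests damaged cells.

For leakiness, grow for six to seven days with daily feeding, and check that resistance has plateaued or that fluorescent dextran stays out of the opposite chamber. Use fresh sulfo-NHS-SS-biotin at about 0.5 mg/ml, keep calcium and magnesium in the labelling buffer and washes to preserve junctions, and quench both sides with 50 to 100 mM glycine before lysis. Cut out the filter centre, because edges often leak.

If the marker is properly polarised, try tenfold and hundredfold less doxycycline, or a four to six hour induction. Stain a spare filter and take xz sections, where apical receptor confined to the brightest cells indicates saturation. Should it remain apical even in dim cells, check whether a tag is masking a sorting signal in the cytoplasmic tail.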